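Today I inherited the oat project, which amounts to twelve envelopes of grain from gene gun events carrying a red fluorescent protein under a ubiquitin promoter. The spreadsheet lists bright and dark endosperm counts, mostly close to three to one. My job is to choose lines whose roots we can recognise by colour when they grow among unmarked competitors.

I should compare endosperm and seedling, grain by grain, in all twelve events before choosing. I'll halve bright and dark grains, germinate the embryo ends in numbered wells, and calculate what share of each event's bright grains gives red roots.

The spreadsheet cannot tell me that, since neither neat segregation nor a constitutive promoter guarantees expression in both tissues. In bombarded wheat, about one bright grain in ten yields a dark plant, and occasionally a whole family does. I can't assume that rate for oat, so my own root scores will decide which lines stay.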